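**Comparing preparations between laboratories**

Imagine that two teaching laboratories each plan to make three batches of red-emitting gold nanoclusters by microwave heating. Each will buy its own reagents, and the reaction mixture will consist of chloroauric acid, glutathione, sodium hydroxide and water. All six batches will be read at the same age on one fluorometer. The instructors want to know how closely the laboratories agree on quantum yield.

Separate purchasing causes trouble when clusters are grown in bovine serum albumin by alkaline microwave synthesis. There, non-defatted ≥96% protein yields roughly 30% less than ≥98%, and adding palmitic acid to defatted protein raises the quantum yield, so two bottles labeled albumin are not equivalent.

Here the ligand is glutathione, a small, defined molecule. The mixture contains no albumin, fatty acid or ethanol, so those differences cannot arise. Prepare the batches as planned, measure them against the usual fluorescence standard, and report the difference between laboratory means with its confidence interval.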